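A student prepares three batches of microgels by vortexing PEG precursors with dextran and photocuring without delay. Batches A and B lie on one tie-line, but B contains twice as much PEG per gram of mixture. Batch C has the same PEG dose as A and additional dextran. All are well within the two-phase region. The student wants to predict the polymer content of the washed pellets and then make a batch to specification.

**Which pellets should resemble each other?**

A and C should. Equilibrium reasoning pairs A with B, but vigorous mixing apparently evens out the phases in part, leaving overall PEG as the useful predictor. B should be richer than A, though by less than twofold. The rule has limited support, so comparing A with C is a worthwhile check.

**How can the student hit a specified content?**

The student should calibrate at 2.2, 3.5 and 5.3 wt% overall PEG, with excess dextran-rich phase. For swollen, equally packed pellets, content is the thermogravimetric loss near 350–425 °C divided by wet mass. After a linear fit, the required PEG concentration is (target − intercept)/slope, within the calibrated range. The time before curing must stay short and constant, because prolonged standing increases content.

**Must A and C be equally stiff?**

No. Stiffness tends to increase with overall PEG but decrease with the ratio of dextran-rich to PEG-rich phase volume. Extra dextran changes that ratio, so a stiffness regression needs both variables.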